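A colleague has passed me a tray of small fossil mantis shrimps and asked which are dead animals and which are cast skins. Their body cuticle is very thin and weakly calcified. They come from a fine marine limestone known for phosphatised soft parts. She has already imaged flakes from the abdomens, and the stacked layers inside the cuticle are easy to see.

Those layers tempt me to write "carcass", but that inference comes from thick-shelled lobsters. Thin-shelled prawns can leave moults with all their fine lamination. The evidence is slight, and I do not know whether mantis shrimps do the same, so lamination alone earns "indeterminate".

What I need is muscle. I will confirm that comparable specimens from these beds routinely contain it, then inspect each body in ordinary light and at 365 nm. Because cuticle luminesces too, seemingly empty bodies need emission spectra from several patches of about one square millimetre, through a 410 nm long-pass filter. I will scale each to its maximum and compare it with known muscle and cuticle from this limestone.

Muscle makes a specimen a carcass. A well-exposed body without the expected muscle is a moult, and anything doubtful stays unassigned. Selective carapace loss under quiet, rapid burial would strengthen the case in a prawn, but mantis shrimps are built differently, so I will only record it. Once the tray is sorted, I can check whether her images distinguish the groups.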